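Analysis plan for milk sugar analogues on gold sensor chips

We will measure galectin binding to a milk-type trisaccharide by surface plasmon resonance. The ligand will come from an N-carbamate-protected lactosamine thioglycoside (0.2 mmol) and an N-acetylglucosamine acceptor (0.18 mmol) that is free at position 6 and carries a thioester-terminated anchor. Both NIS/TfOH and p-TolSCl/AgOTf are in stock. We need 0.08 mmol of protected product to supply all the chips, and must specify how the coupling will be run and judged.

The donor will be fully activated with p-TolSCl/AgOTf before it meets the acceptor. Conventional addition of promoter to the combined sugars is excluded, because either stocked promoter gives little of this product when used that way.

The donor will stand for 30 minutes with stirring in 2 mL of dry dichloromethane containing 100 mg of freshly activated 4 Å sieves. At −78 °C it will receive 0.6 mmol of AgOTf in 0.5 mL of 1:1 ether/dichloromethane and, after five minutes, 0.2 mmol of p-TolSCl.

Two TLC readings will govern the run. The first must show that no donor remains before the acceptor is added, slowly, in 0.5 mL of dichloromethane. The second, after an hour of warming to −20 °C, must show that no acceptor remains before we quench with 100 µL of diisopropylethylamine and filter through Celite.

We will confirm the purified product by NMR and mass spectrometry, and calculate yield against the acceptor. The anticipated yield of about 70% corresponds to some 0.13 mmol, so we will schedule a single batch.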